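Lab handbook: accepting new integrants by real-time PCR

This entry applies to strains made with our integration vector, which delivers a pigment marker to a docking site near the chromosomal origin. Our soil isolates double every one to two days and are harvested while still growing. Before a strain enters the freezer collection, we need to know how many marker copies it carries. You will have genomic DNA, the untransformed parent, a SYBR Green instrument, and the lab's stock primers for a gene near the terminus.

1. Design reference primers for a single-copy gene within about 10 kb of the docking site, outside the homology arms and absent from the vector. This choice matters most. Replicating cells copy the docking site before the terminus, so the stock primers can make one marker look like roughly one and a half. Neighboring loci are copied almost together.

2. Keep this requirement for even the slowest isolates. The origin/terminus ratio in steady growth is 2^(C/τ), where C is replication time and τ is doubling time. Slow growers may also replicate slowly, and replication lasting half a doubling gives about 1.4.

3. Harvest replicate parent cultures at the same stage as the integrants, because bias can depend on growth state. Do not assume that an old culture has finished replicating.

4. Run standard curves for the marker, native docking site, neighbor and terminus assays, using standards of known copy number. Convert each Cq to copies, since unequal amplification efficiencies would otherwise distort the ratios.

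5. Report marker/neighbor for each integrant. Compare it with native site/neighbor in the parent, which supplies the single-copy baseline and scatter. Expect a value near 1, and replicate well, because a ratio of 1.4 amounts to only about half a cycle.

6. Measure neighbor/terminus in both strains. This shows the actual positional bias, which fork speeds from other species cannot supply. If you keep a marker/terminus value, divide it by neighbor/terminus from the same extract, because a fixed factor may not suit the next harvest.

7. Treat marker/neighbor within the baseline range as support for one copy. Test reproducibly higher strains for vector backbone and extra insertions. Confirm the structure by PCR across the locus or by sequencing, since a ratio does not show arrangement.

Evidence on the size of this bias in slow growers is thin, so take acceptance limits from your own parent cultures.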